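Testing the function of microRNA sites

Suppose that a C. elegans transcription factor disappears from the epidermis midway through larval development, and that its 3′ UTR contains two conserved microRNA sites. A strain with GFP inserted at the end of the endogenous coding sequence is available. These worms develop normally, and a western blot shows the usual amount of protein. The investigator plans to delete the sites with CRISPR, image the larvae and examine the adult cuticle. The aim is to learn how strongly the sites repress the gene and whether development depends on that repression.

Make the deletions in both the GFP strain and untagged worms. Measure expression in the first, and judge phenotypes in the second.

Normal development shows only that the fusion has enough activity for ordinary needs, and a blot reports only abundance. A slightly weakened fusion can pass both checks, then accumulate severalfold without reaching the activity that causes a defect. Important sites would appear dispensable.

1. Inject each strain separately, since crossing cannot practically separate a tag from an adjacent edit. Keep both parents as controls.

2. Delete the sites precisely, singly and together, to allow for redundancy. Removing the whole UTR may also remove positive elements.

3. Pilot several temperatures, such as 15°C, 20°C and 25°C, before fixing scoring conditions.

4. Image tagged animals matched for stage and cell type. Fold derepression = (mutant fluorescence − background) / (tagged parent fluorescence − background). Confirm by RT-qPCR that the edit changes mRNA similarly in both backgrounds.

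5. Score all lines together on a graded scale, drawing conclusions from the untagged ones. Similar derepression with milder defects in tagged worms points to tag interference.

6. Test the fusion's activity by measuring a direct target in both parents. A weakened repressor, for example, leaves its target elevated.

7. Before calling a site dispensable, delete it in a mutant lacking a parallel repressor and compare with that mutant alone. Such combinations can be lethal, so maintain them with a rescuing array and score progeny that lose it.

Masking appears to matter most near the phenotypic threshold. Extreme overexpression can affect both backgrounds equally, so accept the tagged strain for phenotyping only if a moderate allele behaves alike in both. It remains useful for expression alone. The evidence comes from one protein with one tag, and does not establish how common masking is or whether a smaller or relocated tag avoids it.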